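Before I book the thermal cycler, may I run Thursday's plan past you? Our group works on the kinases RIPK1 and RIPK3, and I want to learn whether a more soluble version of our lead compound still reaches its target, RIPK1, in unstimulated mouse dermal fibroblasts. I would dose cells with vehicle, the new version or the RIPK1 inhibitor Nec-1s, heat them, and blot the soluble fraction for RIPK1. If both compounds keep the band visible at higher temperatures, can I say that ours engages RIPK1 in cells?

These bands come from protein that survives heating without unfolding and clumping. A bound inhibitor can steady its target, leaving more in solution at a given temperature.

That logic fails when a known binder produces no visible change. This happens with RIPK3 in unstimulated mouse dermal fibroblasts, where its inhibitor GSK′872 gives no detectable shift on the blot despite binding the purified kinase domain. Your antibody and your claim, however, both concern RIPK1, and Nec-1s does stabilize RIPK1 in these very cells. The usual reading applies.

Give each compound at 20 µM for one hour, with matched vehicle. Heat aliquots for three minutes at temperatures spanning 44–52 °C, lyse the cells, and spin out the aggregates. Quantify soluble RIPK1 and plot it against temperature for each treatment, using your normal replicates.

If the new version moves the curve toward higher temperatures, as Nec-1s does, report that as evidence of RIPK1 engagement in the fibroblasts. Book the cycler and run the experiment as planned.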